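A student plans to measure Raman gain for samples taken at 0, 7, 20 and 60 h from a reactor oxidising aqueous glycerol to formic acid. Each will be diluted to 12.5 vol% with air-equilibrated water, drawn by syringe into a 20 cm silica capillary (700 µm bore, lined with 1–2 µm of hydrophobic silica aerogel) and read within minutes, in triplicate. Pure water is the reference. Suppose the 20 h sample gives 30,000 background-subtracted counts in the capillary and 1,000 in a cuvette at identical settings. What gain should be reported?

Your detector counts Raman photons from the illuminated liquid, and the capillary increases that count by guiding light along a longer path. Without guiding, you would expect a signal of the same order as the cuvette's, around 1,000 counts. Fluorescence or silica scattering could add counts, but they would have to supply a substantial share of the extra 29,000 to matter. Broad fluorescence is largely removed by your background subtraction, and silica's main bands are distinguishable from the solution's.

Signal could also be lost if air in the lining dissolved into the sample and liquid entered the pores. However, your samples are seven-eighths air-equilibrated water, so they have little capacity to take up more air. Even losing all the pore gas would add only about one atmosphere of driving pressure, whereas hydrophobic pores tens of nanometres wide resist roughly tens of atmospheres. Glycerol and formic acid at this dilution should not lower surface tension enough to remove that margin.

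Report a gain of 30 for the 20 h sample, from 30,000 divided by 1,000, with the spread of the three readings. Give water's gain alongside it for comparison, without dividing by it.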